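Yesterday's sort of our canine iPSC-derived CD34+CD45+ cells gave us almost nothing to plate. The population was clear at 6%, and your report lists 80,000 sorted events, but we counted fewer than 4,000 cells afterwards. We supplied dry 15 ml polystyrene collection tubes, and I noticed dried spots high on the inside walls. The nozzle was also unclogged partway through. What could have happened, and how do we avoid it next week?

Most likely, the sorted drops hit the tube wall and dried, which would explain those spots. The report counts sort decisions, not cells arriving, and 80,000 drops amount to only about 0.1 to 0.3 ml. Dry polystyrene makes this worse because it builds up static and offers no cushion. Clearing the clog may also have shifted the side stream or drop delay, and a wrong delay delivers mostly empty drops. Further cells may have been lost in any spin afterwards.

For next week:

- Bring 1.5 ml polypropylene tubes, precoated with serum or BSA and holding 300 to 500 µl of medium with 10% serum or 1% BSA.
- Filter through 35 to 40 µm mesh just before sorting, and add DNase and a viability dye.
- We should use a 100 µm nozzle at about 20 psi and aim into the liquid. After any clog, we should recheck aim and drop delay and change tubes.
- Count before washing, then spin at 300 g for 10 minutes, leaving a little liquid behind.

Before committing the sample, let's sort 10,000 cells and count them. Recovering well over half is reassuring. If recovery is poor, a bead sort will distinguish instrument setup from fragile cells. For the latter, we can sort straight into culture wells and skip the spin.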